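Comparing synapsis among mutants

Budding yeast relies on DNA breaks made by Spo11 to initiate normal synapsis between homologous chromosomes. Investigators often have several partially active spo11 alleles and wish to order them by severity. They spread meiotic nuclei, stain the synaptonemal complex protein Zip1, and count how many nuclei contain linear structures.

Such counts reflect both Spo11 activity and time spent in prophase. Prolonged ndt80 arrest, though convenient for collecting nuclei, raises some severe alleles from rare synapsis to some synapsis in almost every nucleus, yet barely affects others. Uniform arrest can thus reorder a series. The effect of brief arrest remains uncertain.

Alleles should instead be compared in NDT80 cells at a single temperature, each harvested at the prophase peak of its own time course. Red1 staining identifies the right stage. Score at least 100 Red1-positive nuclei and report the proportion containing multiple Zip1 lines.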